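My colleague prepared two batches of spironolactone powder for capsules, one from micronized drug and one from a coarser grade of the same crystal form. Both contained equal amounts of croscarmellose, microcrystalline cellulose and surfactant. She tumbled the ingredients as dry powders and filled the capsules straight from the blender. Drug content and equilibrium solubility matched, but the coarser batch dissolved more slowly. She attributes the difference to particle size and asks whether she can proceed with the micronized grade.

Curves like these arise because finer particles expose more surface to the medium. Cellulose would deserve separate attention if a drug solution had dried on it, which can hasten or delay release regardless of favorable solubility. Laboratories report mixed outcomes there, so one would load the croscarmellose alone, add cellulose after drying, and check against both a dry blend and everything dried together. Her ingredients, however, went from dry powders directly into capsules, so no solution ever dried on the cellulose. Her interpretation is sound, and she should proceed with the micronized grade.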